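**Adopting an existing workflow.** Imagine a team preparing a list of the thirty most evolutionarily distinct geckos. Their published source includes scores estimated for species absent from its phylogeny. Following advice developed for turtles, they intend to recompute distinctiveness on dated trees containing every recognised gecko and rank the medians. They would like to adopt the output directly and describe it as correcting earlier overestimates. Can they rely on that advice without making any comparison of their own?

Published distinctiveness tables are assembled in two stages. Species on the phylogeny receive a share of each ancestral branch, and absent species are then given imputed values. In turtles and crocodilians, the first kind of score holds up, while many of the second kind exceed their recalculated values.

Laboratories do not all find this pattern, however. The hybrid method behind those high turtle scores is about right on average for randomly omitted squamates, and methods that share out relatives' scores run low. Neither finding establishes what happens to the geckos that are really missing. Recalculation is the right course, but the team must see for themselves what it changes.

They should build their complete trees from the best-sampled phylogeny and take each species' median of Σ(L/n), summing from root to tip, with L the branch length and n its descendant species. They should then plot new against old scores separately for imputed and tree-derived species. Movement confined to the imputed group calls for reassessing those species. Movement in both calls for examining dates, sampling and taxonomy. The list should be released after that comparison.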